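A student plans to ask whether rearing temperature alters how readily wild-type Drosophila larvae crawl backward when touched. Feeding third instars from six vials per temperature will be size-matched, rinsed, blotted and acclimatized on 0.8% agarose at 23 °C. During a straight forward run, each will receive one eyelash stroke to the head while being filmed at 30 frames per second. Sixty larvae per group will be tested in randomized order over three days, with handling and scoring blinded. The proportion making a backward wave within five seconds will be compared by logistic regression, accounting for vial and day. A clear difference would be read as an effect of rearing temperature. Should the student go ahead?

A backward wave in a third instar takes roughly a second, so filming at 30 frames per second gives a few dozen frames in which to see its direction. Touch responses generally begin within a second or two, leaving room in the five-second window even if one group is somewhat sluggish. Slower movement is therefore unlikely to be scored as failure to respond, and a single stroke per animal leaves little scope for habituation.

Temperature carried over from the vial could confuse rearing with testing conditions. However, a larva is only about a millimetre thick and should reach the temperature of moist agarose within seconds to tens of seconds, faster than rinsing and acclimatization. Physiological adjustment to the rearing temperature lasts much longer, but that is part of the effect being sought, as measured at a common 23 °C.

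Rearing temperature also changes growth rate and body size, so larvae of equal age could differ considerably. Choosing feeding, size-matched third instars removes the main difficulties, namely comparing feeding with wandering animals or applying the same eyelash to very different bodies. Hand-delivered strokes will vary in force, but with a blinded handler and randomized order this should add scatter without favouring a group.

The response could also saturate. A gentle head touch, though, normally produces a mixture of pauses, withdrawals, turns and reversals, so there should be room for change in either direction. With sixty larvae per group and proportions near one half, the standard error of the difference is roughly nine percentage points before vial effects. Differences of around 25 to 30 points should be detectable. Smaller ones might be missed, which limits a null result without undermining a clear positive one.

None of these risks seems likely to mislead the stated comparison. The student should go ahead as planned, and can be fairly confident in reading a clear difference as an effect of rearing temperature.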